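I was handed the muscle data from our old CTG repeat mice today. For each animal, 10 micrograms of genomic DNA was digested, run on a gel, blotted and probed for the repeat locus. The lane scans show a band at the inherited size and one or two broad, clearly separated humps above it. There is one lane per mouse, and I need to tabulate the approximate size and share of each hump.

Could these humps be accidents of sampling? That would worry me with PCR traces, where a few long templates may found much of the product and local peaks can move between reactions. I would then need independent amplifications for each mouse.

But this DNA went straight from digest to gel. Each lane's signal comes from over a million genomes, with no amplification bottleneck. One good lane per animal will do. I will check digestion and exposure, subtract background, size the humps against the ladder, and integrate their areas as usual.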